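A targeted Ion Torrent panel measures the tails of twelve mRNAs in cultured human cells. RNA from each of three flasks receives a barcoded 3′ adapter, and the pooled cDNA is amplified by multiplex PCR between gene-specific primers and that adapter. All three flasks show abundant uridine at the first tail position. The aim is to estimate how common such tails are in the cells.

Measure the same transcripts in a library made without adapter-anchored, gene-specific PCR before accepting the panel's estimate. The reason follows from how the reads arise.

Each molecule must be ligated, copied, amplified, read and trimmed. Write the resulting uridine fraction as f = p + b + e, where p is the cellular fraction, b is the net distortion from those steps and e is random error. Additional reads and flasks shrink e, so their average approaches p + b. Agreement among flasks thus says nothing about b, and reanalysis cannot establish that it is zero. In tail amplicons, b may account for most of the junction signal.

Random-primed, ribodepleted RNA-seq has different distortions, which makes agreement informative. For each transcript, fix the junction against the genome and divide uridines at each position by the tails reaching it. A few dozen reads distinguish one half from a few percent. Accept only frequencies and positions supported by both preparations. Evidence about b is sparse and its cause unsettled, so there is no standard amount to subtract.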